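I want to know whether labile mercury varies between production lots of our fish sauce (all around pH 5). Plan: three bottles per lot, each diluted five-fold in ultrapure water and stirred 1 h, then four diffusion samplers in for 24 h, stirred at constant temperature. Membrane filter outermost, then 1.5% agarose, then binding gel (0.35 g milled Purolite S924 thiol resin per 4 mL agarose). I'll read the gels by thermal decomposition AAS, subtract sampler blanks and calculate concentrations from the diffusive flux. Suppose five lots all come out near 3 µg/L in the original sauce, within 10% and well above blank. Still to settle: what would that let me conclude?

Consider what a mercury atom meets along the way. In the bottle it is probably bound to chloride, amino acids or peptides. On dilution it has an hour to redistribute, while the sauce's own buffering keeps the pH near 5 and chloride remains plentiful. Those ligands keep it dissolved during the day's stirring. If its complex is small enough, it crosses the filter and agarose in minutes and reaches the resin.

Could acidity stop it binding there? The thiols are mostly protonated at pH 5, but mercury binds sulfur so strongly that it readily displaces those protons, even in much more acidic solutions. Capture would need far harsher conditions to fail, and the resin's capacity vastly exceeds the nanograms arriving. Once bound, the atom stays put through retrieval until thermal decomposition releases it. Your similar pH values also leave little room for acidity to mask differences between lots.

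Its ligands could, however, make it diffuse more slowly than it would in simple salt solution. Using a coefficient from such a solution could shift the absolute concentration appreciably, but lots of the same product should share that factor. It would hide real variation only if matrix differences happened to offset mercury differences across all five, which is unlikely.

You could conclude that these five lots have similar labile mercury, about 3 µg/L, with no variation beyond roughly 10% evident. Report it as sampler-labile mercury measured at five-fold dilution, and state the diffusion coefficient used. Total mercury and methylmercury would need separate measurements.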